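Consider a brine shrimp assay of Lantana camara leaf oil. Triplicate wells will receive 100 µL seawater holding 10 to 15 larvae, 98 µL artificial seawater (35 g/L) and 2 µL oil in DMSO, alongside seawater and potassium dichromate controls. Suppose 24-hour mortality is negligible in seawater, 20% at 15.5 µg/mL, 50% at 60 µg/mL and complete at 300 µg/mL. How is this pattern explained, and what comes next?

Each well holds 200 µL, so your 2 µL addition gives 1% DMSO, which the seawater control doesn't test. Could the solvent be killing the larvae? Brine shrimp generally tolerate that level for 24 hours, and it is the same at every dose, so it cannot explain a rise from 20% to 100% mortality. Even if it caused all the deaths at the lowest dose, the corrected midpoint would fall at 60% observed mortality, moving the LC50 only to roughly 80 to 90 µg/mL. The accompanying 1% dilution of the seawater is trivial.

The oil is also volatile and poorly soluble, so some will evaporate, stick to the plastic or form droplets. Dissolved exposure may therefore be below the stated concentration, and droplets could trap some larvae at the top dose. However, 300 µg/mL is only 60 µg of oil per well, and deaths already occur at a twentieth of that. A suffocating layer is an unlikely explanation, although you should report the concentrations as nominal.

The pattern is best explained by dose-dependent toxicity of the oil, with a 24-hour LC50 of about 60 µg/mL, provided dichromate performs as expected. Its lipophilic terpenes plausibly disrupt membranes and nerve function, though this assay cannot identify the mechanism or the active constituent. Next, fit the actual dead and total counts by probit or logistic regression, adding doses around 30 to 150 µg/mL and including a 1% DMSO control in that run. Then profile the oil by GC-MS and test its fractions or major constituents. If you are interested in anticancer or insecticidal use, move to tumour and normal cell lines or to the target insect, since brine shrimp lethality shows general toxicity without establishing selectivity.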